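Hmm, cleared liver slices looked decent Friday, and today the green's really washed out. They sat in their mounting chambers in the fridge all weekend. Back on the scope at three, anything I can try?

Try washing one slice now in PBS at room temperature, with three 15 minute changes and rocking, then check its surface. Media containing iohexol (Histodenz, as in RIMS) or related iodinated agents dim fluorescein and Alexa 488, and washing may restore some signal. That alone may not explain a drop since Friday, but signal can also decline during storage in the medium.

- If the green returns, remount in fresh medium as late as clearing allows. If it dims again, as is likely with iohexol, use 80% buffered glycerol and accept less depth.
- If the slices look cloudy or you see crystals, cold or evaporation may have spoiled the clearing. Give them fresh medium and 30 to 60 minutes in the dark at room temperature to 37°C. I'd start that on the others now.
- If the background has risen, suspect liver autofluorescence. Narrow the detection to about 500 to 530 nm.
- If nothing helps, the label may have diffused or degraded. Restaining won't be ready by three, so collect your other channels.

This assumes an aqueous medium. If they're solvent-cleared, skip the PBS and use fresh clearing solvent. Ethyl cinnamate can freeze in the fridge, so warming may be all it needs.

Start with Friday's settings to tell lost signal from higher background, and let the chambers warm first so they don't fog. Next time, store aqueous samples in PBS with 0.02% azide and clear shortly before imaging.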